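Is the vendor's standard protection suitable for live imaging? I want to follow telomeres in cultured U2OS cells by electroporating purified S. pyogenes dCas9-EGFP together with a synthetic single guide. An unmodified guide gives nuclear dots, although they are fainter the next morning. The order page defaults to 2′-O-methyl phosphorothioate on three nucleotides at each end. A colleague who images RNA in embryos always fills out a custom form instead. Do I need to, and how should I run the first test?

Most people would accept the default and protect both ends, and that is the right choice for you.

Custom placement matters when the protein is dCas13. Its short guide has a spacer at one end and a direct repeat, which the protein must recognize, at the other. A dye on that repeat can prevent labeling, so modifications go on the spacer end, which is 5′ for PspCas13b and 3′ for RfxCas13d. You are using dCas9. Its single guide has no terminal Cas13 repeat, and it is well established that it tolerates this protection at both ends.

1. Order your existing guide sequence with the standard three protected nucleotides at each end. Get a non-targeting guide with the same chemistry.
2. Dissolve the RNA in nuclease-free buffer and freeze small aliquots to limit degradation and repeated thawing.
3. Mix dCas9-EGFP with a slight molar excess of guide, and allow ten to twenty minutes at room temperature for assembly.
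4. Electroporate with the settings and protein dose that already give you dots. Treat parallel samples with the unmodified and non-targeting guides, so that you can distinguish a benefit of protection from a good day at the bench.
5. Plate the cells on glass and collect z-stacks once they have attached, then again the next morning. Keep the illumination and exposure identical across samples.
6. Measure dot intensity against the surrounding nuclear background. Disregard broad nucleolar patches, which can also appear without a targeting guide.
7. Confirm that the dots are telomeres by staining fixed cells for TRF2 or by telomere FISH.

Some fading may remain, because injected or electroporated protein is degraded and diluted as cells divide. If it does, image earlier or adjust the dose. It would be no reason to remove the protection from either end.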